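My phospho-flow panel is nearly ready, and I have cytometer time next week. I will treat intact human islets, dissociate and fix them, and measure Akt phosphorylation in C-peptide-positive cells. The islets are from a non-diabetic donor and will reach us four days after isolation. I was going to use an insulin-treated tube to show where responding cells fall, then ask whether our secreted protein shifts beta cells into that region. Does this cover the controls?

Add a tube containing IGF-1 together with MSDC-0160, because your insulin histogram may sit on top of the unstimulated one. Islets with this history are commonly resistant to both hormones. Overactive mTOR/S6K1 interferes with IRS proteins beneath the receptor, and MSDC-0160 eases that interference.

Allow overnight recovery in CMRL-1066 with 10% serum and about 5 mM glucose. Use 150 islets in 1 mL for each of four conditions: vehicle, 100 ng/mL IGF-1, sensitizer, and both. Titrate the sensitizer at 10, 20 and 50 µM for 90 minutes at 37°C, then dissociate and fix promptly.

Within the beta-cell gate, divide background-corrected median phospho-Akt by total Akt and scale to vehicle. Take the lowest dose where the mixture outperforms vehicle and IGF-1 at Thr308 and Ser473. Expect lower phospho-S6, and no Akt shift after LY294002 pretreatment. Run your protein with and without IGF-1.

The supporting data are sparse and other groups' experience is mixed, so check the effect by blotting undissociated islets too. If ligand alone shifts cells reproducibly, it will suffice.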